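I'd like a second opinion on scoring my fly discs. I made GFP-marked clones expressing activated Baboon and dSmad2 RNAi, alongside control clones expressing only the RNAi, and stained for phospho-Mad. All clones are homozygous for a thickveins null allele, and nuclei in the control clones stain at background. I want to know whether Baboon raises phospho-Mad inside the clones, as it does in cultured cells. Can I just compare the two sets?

Yes, compare them directly. Such a comparison becomes misleading when the cells already have BMP signal, because excess Baboon can lower that signal, probably by occupying the shared type II receptor Punt. The measured change then mixes a loss with a gain. Your clones lack Thickveins and the controls sit at background, so there is no endogenous signal to lose. You do not need a Punt co-expression cross to interpret them.

Image both genotypes with identical, unsaturated settings. Outline clones using GFP without viewing phospho-Mad, and exclude edge nuclei that overlap neighboring tissue. Measure mean nuclear intensity, subtract background, and match clones by position and larval age. Leave out dying or extruded cells, since clones lacking Thickveins survive poorly in the pouch.

Average the clones within each disc, then report the difference between genotypes with a confidence interval, using one disc per larva as the replicate. An increase means that activated Baboon produces phospho-Mad without Thickveins when dSmad2 is depleted.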